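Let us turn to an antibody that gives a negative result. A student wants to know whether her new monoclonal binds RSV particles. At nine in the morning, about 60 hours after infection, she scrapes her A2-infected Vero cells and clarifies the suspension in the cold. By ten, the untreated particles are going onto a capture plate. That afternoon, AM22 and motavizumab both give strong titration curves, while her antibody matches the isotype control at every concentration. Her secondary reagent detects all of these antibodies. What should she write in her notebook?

She should write that her antibody shows no detectable binding to these particles over the range tested.

When would we distrust that reading? We would distrust it if the virus had been sonicated or had spent days in the refrigerator. The F protein refolds by itself and cannot return, so unfixed A2 has almost no prefusion F after about three days at 4 °C. A perfectly good prefusion-specific antibody then looks dead. Motavizumab would not warn us, because it binds both conformations.

But look at her morning. The virus was gently harvested and went onto the plate within an hour. Accordingly, AM22, which needs the prefusion form, bound strongly in the same assay. The target was there.

She therefore has no reason to repeat the harvest or to try fixation. She subtracts the background, plots all the curves, and records the highest concentration tested. As with any negative capture assay, she confirms it in a repeat and checks that the capture antibody does not compete with hers. Then she moves to her next candidate.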